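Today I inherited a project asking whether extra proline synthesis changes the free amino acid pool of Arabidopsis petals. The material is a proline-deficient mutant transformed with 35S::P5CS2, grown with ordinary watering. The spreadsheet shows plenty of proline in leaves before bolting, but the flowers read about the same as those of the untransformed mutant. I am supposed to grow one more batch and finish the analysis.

Numbers like these can arise when 35S-driven P5CS shuts down around flowering, leaving the petal question untested. Discarding affected lines could leave me none. Instead, I will give 100 mM NaCl twice a week from first flowering until harvest, which can restore floral proline. Wild type, mutant and transgenics will each grow with and without it, since salt also induces native P5CS1. Support for this is thin, so I will assay at least three inflorescence samples per group. Before I interpret petals, salted transgenics must clearly surpass salted mutants and approach unstressed wild type.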